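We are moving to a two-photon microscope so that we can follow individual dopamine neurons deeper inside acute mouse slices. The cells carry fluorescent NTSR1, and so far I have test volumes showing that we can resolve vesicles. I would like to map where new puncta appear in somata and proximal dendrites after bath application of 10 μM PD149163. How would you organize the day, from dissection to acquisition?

Puncta form when activated receptors enter vesicles, whether the ligand is yours or the tissue's. Slicing probably releases neurotensin, so ordinary recovery can leave your map partly filled and the membrane depleted beforehand, whatever the optics.

After cutting, recover and store slices in the reversible antagonist SR48692 at 1 μM. Switch to drug-free ACSF only under the objective, capture a reference volume, and then deliver your 10 μM agonist, which remains effective despite carryover. Map changes against that reference. The gain is unmeasured, so try some slices without pretreatment too.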